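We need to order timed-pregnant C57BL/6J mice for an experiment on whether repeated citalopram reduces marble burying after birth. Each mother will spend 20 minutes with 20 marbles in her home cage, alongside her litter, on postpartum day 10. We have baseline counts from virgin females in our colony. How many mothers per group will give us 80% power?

The usual calculation borrows the virgin baseline, but mothers with pups bury only about one marble, in any cage. The drug effect equals the vehicle mean minus the treated mean. Counts cannot be negative, so the decrease cannot exceed roughly one marble, however many mice you order.

Remove the litter to raise that limit. Pilot dams with and without pups, take the gap as the largest plausible decrease, and calculate n = 16 × (SD / expected decrease)². Estimate that decrease in separated dams, since low-dose citalopram can affect them while leaving virgins unchanged.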